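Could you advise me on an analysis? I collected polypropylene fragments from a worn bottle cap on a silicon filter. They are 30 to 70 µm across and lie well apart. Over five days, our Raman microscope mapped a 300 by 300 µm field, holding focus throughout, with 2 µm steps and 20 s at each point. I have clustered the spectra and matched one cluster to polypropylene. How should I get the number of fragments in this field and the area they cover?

The usual approach is to count connected polymer regions and add up their pixels, which tends to read low when a map is acquired quickly. Short exposures leave weak spectra unassigned, particularly at rims, so fragments shrink, split or vanish. Such data call for sizing from an optical image and one longer spectrum per particle.

You, however, spent 20 s on every point, at steps far smaller than your fragments. Each pixel already has the exposure you would use to identify a particle individually, so go ahead with the map.

1. Make a mask of the polypropylene cluster.
2. Label its connected regions and count them, noting any cut by the field boundary.
3. Multiply each region's pixel count by 4 µm², and sum the results for total area.
4. Report both totals for this field, together with the acquisition settings.

Laboratories have had mixed results with mapping, so glance at the mask over the microscope photograph as you prepare your figure. There is no reason to remeasure the fragments or adjust the totals upwards.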